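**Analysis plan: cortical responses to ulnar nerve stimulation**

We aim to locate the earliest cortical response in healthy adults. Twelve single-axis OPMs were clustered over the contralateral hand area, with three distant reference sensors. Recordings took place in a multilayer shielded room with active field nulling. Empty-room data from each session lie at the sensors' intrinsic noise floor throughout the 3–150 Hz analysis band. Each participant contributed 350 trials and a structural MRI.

Homogeneous field correction can justify its substantial signal loss in a small array when strong, nearly uniform interference survives reference regression, as happens in small passive shields. Our actively nulled room already yields recordings at the sensor noise floor, so the correction would sacrifice brain signal with essentially no interference to remove.

We will therefore follow the standard pipeline. We will filter, exclude bad channels, epoch and compute minimum-norm estimates using the unmodified lead field. Maxima will be interpreted only where a sensitivity map shows adequate coverage.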